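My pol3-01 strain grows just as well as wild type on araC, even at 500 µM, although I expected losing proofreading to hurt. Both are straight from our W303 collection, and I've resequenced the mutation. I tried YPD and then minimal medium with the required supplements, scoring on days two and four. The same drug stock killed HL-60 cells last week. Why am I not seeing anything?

Most likely the drug never reaches the polymerase as araCTP. Unlike HL-60 cells, ordinary yeast lacks deoxycytidine kinase (dCK) for the first phosphorylation, so proofreading has little to remove.

1. Express human dCK and adenosine kinase from constitutive promoters in both strains. The pair also covers araA, and dCK alone may do for araC, but test that. Plasmids are quickest, while integration gives steadier results. Strains built for BrdU labelling carry thymidine kinase, so they still need dCK.
2. Use defined medium lacking thiamine, adenine, uracil and leucine, where native uptake suffices. Your strains must be ADE2, URA3 and LEU2.
3. Test roughly 1 to 500 µM alongside empty-vector controls, using three fresh transformants because pol3-01 accumulates mutations quickly.
4. If neither strain responds, check expression, then try adding the transporter hENT1 or deleting CDD1, whose cytidine deaminase may inactivate araC.

If both become sensitive, compare them in twofold steps around the IC50, where a proofreading effect will be easiest to see.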